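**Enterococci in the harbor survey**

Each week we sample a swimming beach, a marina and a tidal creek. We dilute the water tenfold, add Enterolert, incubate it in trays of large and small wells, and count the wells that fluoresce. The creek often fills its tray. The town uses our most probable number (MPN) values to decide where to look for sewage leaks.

Treat fluorescence as presumptive, because other bacteria can produce it. One such resident could fill the creek's trays every week while the beach gives true positives. Blanks, positive controls and dilutions cannot identify what grew.

1. Collect about one liter per site, so that surplus water is available for filtration, plating and qPCR.
2. **Before discarding any tray or reporting its value, test randomly chosen positive wells of both sizes by *Enterococcus*-specific PCR.** Open wells under BSL-2 containment. This step matters most, and it covers every tray because one site cannot vouch for another.
3. Match the number of wells to the certainty needed. When all n confirm, the one-sided 95% lower bound on the true-positive fraction is 0.05^(1/n). Five wells give 55%, and ten give 74%.
4. If all confirm, report the MPN and the number tested. If any fails, test the remaining positives and recalculate from the confirmed large and small wells, allowing for dilution, or report the tray as unquantifiable. Never scale the MPN by the confirmed fraction, since MPN is nonlinear and a full tray gives only a lower bound.
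5. Streak PCR-negative wells onto a nonselective agar and retest the colonies, in case PCR missed the target. Identify recurring interferents by 16S rRNA gene sequencing.
6. Compare each site with its selective plates and bulk-water qPCR. Full trays alongside negative plates and occasional qPCR detections suggest interference. Positive qPCR with negative culture may instead reflect dead or nonculturable cells.
7. Advise the town from confirmed values only. Where trays are already gone, mark the readings presumptive and resample, because false wells do not prove that the water is clean.

We have no error rate that transfers between sites. Confirm less often only where a site's own positives consistently confirm under stable conditions.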